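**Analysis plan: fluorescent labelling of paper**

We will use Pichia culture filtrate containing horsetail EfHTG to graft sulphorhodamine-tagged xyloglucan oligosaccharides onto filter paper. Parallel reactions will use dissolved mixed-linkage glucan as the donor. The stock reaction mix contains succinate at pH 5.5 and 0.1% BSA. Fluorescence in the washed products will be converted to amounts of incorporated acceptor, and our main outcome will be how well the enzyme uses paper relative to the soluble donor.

The stock mix alone would understate relative cellulose use, since EfHTG is much less active on paper at 0.1% BSA than at percent levels, whereas its soluble activity changes little. We will therefore run both donors in triplicate at 0.1% and 3% (w/v) BSA and subtract matching heat-inactivated blanks. At each level, we will divide incorporation into paper by incorporation into soluble glucan. If paper incorporation rises, the main outcome will come from the higher level for both donors; otherwise, we will retain 0.1%. Every reported ratio will carry its BSA concentration.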